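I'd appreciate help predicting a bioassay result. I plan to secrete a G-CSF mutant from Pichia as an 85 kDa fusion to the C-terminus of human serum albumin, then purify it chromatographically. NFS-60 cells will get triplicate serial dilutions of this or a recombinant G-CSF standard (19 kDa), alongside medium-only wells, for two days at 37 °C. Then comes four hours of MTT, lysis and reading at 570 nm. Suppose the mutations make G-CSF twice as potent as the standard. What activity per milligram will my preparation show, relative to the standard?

Expect at most about 45% of the standard's activity per milligram, and probably less.

A milligram of fusion contains only 19/85, or 22%, as many G-CSF molecules, so doubling their potency gives 45%. That assumes albumin leaves the cytokine unhindered. However, a 66 kDa partner attached to its N-terminus is likely to impede receptor binding, and such fusions often lose severalfold in molar potency in culture. An illustrative threefold penalty would leave roughly 15%, although the actual penalty needs measuring. Albumin's longer circulating half-life offers no compensation in a well.

Compare molar EC50 values, and include wild-type G-CSF in the same fusion to separate the mutations' benefit from albumin's cost.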